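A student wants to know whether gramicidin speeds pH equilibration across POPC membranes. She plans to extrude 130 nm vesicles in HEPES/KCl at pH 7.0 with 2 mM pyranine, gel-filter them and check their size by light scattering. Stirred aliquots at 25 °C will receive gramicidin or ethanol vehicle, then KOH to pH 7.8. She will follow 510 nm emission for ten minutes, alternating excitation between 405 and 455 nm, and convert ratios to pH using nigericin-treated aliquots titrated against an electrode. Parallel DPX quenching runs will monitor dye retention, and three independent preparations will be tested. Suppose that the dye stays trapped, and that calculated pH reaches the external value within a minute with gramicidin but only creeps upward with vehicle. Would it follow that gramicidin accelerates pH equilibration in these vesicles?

I want to know first how much acid has to leave each vesicle. A 130 nm vesicle holds roughly an attolitre, which means about a thousand pyranine molecules and, assuming 10 mM HEPES, about six thousand buffer molecules. Going from pH 7.0 to 7.8 therefore requires exporting roughly three thousand protons. Free protons are scarce, but the buffer continually replaces them, and a gramicidin channel could plausibly pass tens to hundreds per second near neutrality. Equilibration within a minute is reasonable with only a few channels per vesicle.

Could charge buildup stop the process? Losing a few hundred uncompensated protons would generate enough voltage to oppose this gradient. However, gramicidin also conducts potassium, which is far more abundant and can enter as protons leave. Bare POPC passes both ions poorly, which fits the slow creep with vehicle. The acceleration could reflect easier proton movement, relief of the opposing voltage, or both, but her claim does not require separating these.

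Next I wonder whether the signal could come from outside the vesicles. External pyranine would respond within the few seconds needed for mixing, but gel filtration removes most of it, and any remainder would give the same jump with vehicle. Dye release caused by gramicidin is excluded by the stated retention. Ethanol could make membranes somewhat leakier, but the vehicle aliquots share that effect.

I also need the plateau to be real. Pyranine has a pKa of roughly 7.3, so it goes from about one third to three quarters deprotonated and remains responsive throughout. The excitation ratio largely cancels dilution and bleaching, while the nigericin titration calibrates the dye in its trapped state. Alternating wavelengths might blur the earliest seconds, but could not create a difference lasting minutes.

I am confident that the risk of a misleading result is small. The supposed observations would support the conclusion that gramicidin accelerates pH equilibration in these vesicles, and I would go ahead as planned.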